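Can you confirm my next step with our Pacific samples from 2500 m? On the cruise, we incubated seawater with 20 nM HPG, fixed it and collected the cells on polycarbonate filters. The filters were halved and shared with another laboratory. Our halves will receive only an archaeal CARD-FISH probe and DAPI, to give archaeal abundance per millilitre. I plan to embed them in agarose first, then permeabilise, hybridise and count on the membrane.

Go ahead and embed first. Early agarose is a problem when you subsequently click dye onto weakly HPG-labelled cells, because the extra background hides them. Your halves receive only a probe and DAPI, so there is no click signal to protect, and the incorporated HPG does not fluoresce. You need neither picolyl azide nor transfer to glass. Embed in 0.1% low-melting agarose to limit cell loss, permeabilise appropriately for archaea and hybridise alongside a negative control probe. Count probe-positive, DAPI-stained cells on the membrane, then scale by filtration area and volume filtered.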